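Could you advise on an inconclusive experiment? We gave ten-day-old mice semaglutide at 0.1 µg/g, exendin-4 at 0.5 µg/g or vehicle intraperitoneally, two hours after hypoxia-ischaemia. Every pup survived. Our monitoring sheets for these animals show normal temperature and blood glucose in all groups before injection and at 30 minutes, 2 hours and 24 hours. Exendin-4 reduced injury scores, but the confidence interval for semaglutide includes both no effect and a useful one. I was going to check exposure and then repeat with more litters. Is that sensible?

Yes, go ahead. A semaglutide null can mislead when the drug makes injured pups hypoglycaemic, because the added damage and deaths may cancel its benefit. Your readings came from the injured animals themselves, covered the early and late periods, and stayed normal, with no losses. That explanation does not fit, and you have no need for glucose-supplemented arms.

Start with exposure. Verify the stock concentration and dilution, then measure plasma drug levels if you have an assay. Compare brain cAMP with vehicle 30 minutes after injection, remembering that it is an indirect sign of engagement. Your dose is at the low end, so try a modest increase if engagement is weak, keeping your usual monitoring.

Next, compare immediate treatment with your two-hour delay, since the drug may be arriving too late.

Finally, size the repeat for the smallest reduction in injury that would matter, using your observed variability. Randomise within litters, balance the sexes and score the brains blind. Until then, report the estimate with its interval and describe it as inconclusive.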